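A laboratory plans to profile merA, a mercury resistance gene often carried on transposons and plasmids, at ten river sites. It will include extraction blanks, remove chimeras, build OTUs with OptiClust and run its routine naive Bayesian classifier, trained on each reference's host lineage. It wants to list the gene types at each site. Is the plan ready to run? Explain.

Model answer: The marker travels between organisms, yet is labelled by where it was found. In such a database, closely related sequences can have unrelated labels, so a good match may still win little support for any single name.

Here, hosts sharing a merA type could split the bootstrap votes. Recognisable types would be underreported, and different ones lumped as unclassified. This is a suspicion for merA, so a pilot is needed.

The precedent is nrfA, where host lineages leave many OTUs at Bacteria, probably for this reason, and where every rank should be prefixed with the gene clade. The laboratory should define well-supported clades on a MerA protein tree and label references `CladeX_Bacteria;CladeX_Phylum;` down to genus. It should classify with identical references, prefixed and plain, then compare the fractions assigned at each rank and the errors on held-out sequences. If prefixes help, it should report clade plus deepest supported taxon.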